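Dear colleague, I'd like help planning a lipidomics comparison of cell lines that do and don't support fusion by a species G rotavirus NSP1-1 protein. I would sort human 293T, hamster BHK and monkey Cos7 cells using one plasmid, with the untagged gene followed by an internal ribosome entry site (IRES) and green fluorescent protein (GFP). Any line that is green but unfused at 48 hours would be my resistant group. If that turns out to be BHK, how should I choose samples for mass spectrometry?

Secure the resistant label before choosing samples, because every lipid difference will be interpreted through it. In BHK cells, one species G NSP1-1 fuses clearly when expressed alone at 18 hours, but not from its IRES construct at about 48 hours. Another shows a faint reverse pattern. In 293T cells, two species I proteins likewise fuse alone but give only green, unfused cells from IRES-GFP. We can't yet assign this to format or timing. If your protein is affected, you would be explaining a resistance that doesn't exist.

Here is my plan.

1. Accept any line with clear syncytia, meaning fused cells with several nuclei, as supporting fusion.

2. Clone the gene alone into the same backbone. Keep it untagged for now, since a C-terminal FLAG leaves those species I proteins undetectable or mislocalized in 293T cells.

3. In every apparently resistant line, transfect both plasmids at equal DNA and fix separate wells at 18 and 48 hours. This is the essential step. For 293T, about 2 × 10^5 cells per well in 24-well plates with 0.1 µg DNA and LyoVec works. Use that as a starting point for the others.

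4. Give each line empty vector, a GFP plasmid and a known fusion protein. Stain nuclei and F-actin. Where the known protein fails, assign no resistant label until the assay works.

5. If only one format fuses at matched times, classify the line as supporting fusion and use that format. If fusion depends on time, use the productive time. If everything fuses, keep your reporter.

6. If neither format fuses while the control does, confirm that the plasmids fuse another line, and check NSP1-1 expression in the negative one. Green alone doesn't show that NSP1-1 was made.

Send a line for lipidomics as resistant only if it makes the protein and stays unfused in all four conditions. If none qualifies, look for other lines before booking the instrument.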